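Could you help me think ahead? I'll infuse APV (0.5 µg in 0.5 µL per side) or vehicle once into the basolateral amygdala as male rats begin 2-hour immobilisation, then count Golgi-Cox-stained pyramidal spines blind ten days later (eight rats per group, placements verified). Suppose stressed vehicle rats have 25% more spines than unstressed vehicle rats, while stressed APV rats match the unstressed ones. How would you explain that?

APV competitively blocks NMDA receptors, and 0.5 µg in 0.5 µL is about 5 mM at the cannula, enough for substantial local blockade after dilution. It clears over hours, so it acts around the stress episode and is long gone when spines are counted.

The stressed APV rats differ from unstressed vehicle rats in both stress and drug, so their match could conceal two opposing effects. If stress raises spine density from 100 to 125, APV would have to remove independently about 20% of spines, and that loss would have to persist for ten days. This is a large effect for one brief, reversible blockade in mature tissue, and it would also have to cancel the gain almost exactly. An unstressed APV group would test it directly, but prevention is much the likelier reading.

Cannula damage, infusion volume and Golgi-Cox sampling could also affect counts. The first two are shared by all groups and should cancel. Golgi counts miss spines hidden behind the dendrite, which may slightly compress differences, but comparable dendritic segments should suffer similar losses. There is no evident reason for a drug cleared days earlier to reduce spine visibility by a fifth.

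The best explanation is that NMDA receptor activation in the basolateral amygdala during or shortly after immobilisation is required for the spine increase seen ten days later. Stress-driven glutamate release probably permits calcium entry through these receptors, starting plasticity that outlasts the stress, and APV prevents that initial trigger. Verified placements support the basolateral region as the site, although some spread to adjacent tissue is possible. The counts do not distinguish increased spine formation from reduced elimination.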